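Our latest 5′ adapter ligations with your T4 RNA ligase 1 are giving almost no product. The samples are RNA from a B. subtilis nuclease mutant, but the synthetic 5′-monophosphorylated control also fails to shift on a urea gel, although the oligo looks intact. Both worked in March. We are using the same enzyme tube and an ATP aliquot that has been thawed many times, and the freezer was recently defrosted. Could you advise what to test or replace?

Replace the ATP first, as repeated thawing makes it the likeliest cause, closely followed by ligase that warmed during the defrost. The failed control points to the reaction rather than your samples, and the intact oligo argues against RNase contamination.

You can separate these in an afternoon using the control oligo:

- Old enzyme with fresh ATP and buffer will work if either of those was at fault. Replace both, since the buffer's DTT also deteriorates.
- New or borrowed enzyme with fresh ATP and buffer will work alone if your ligase has died, in which case discard the old tube.
- New enzyme with fresh reagents and a fresh adapter aliquot will be the only success if the adapter has degraded.

For each 20 µL reaction, use about 10 pmol control, 50 pmol adapter, 1 mM ATP, 15 to 20% PEG 8000 and 10 units of ligase for two hours at 25 °C. Heat the RNAs briefly and chill them beforehand, and run an unligated lane alongside.

If all three fail, try a fresh control stock or treat it with T4 PNK, because loss of the phosphate is easily missed on a gel. Then contact technical support with the lot number and gel image.

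Hold your samples until the control shifts, and store the new ATP in single-use aliquots.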